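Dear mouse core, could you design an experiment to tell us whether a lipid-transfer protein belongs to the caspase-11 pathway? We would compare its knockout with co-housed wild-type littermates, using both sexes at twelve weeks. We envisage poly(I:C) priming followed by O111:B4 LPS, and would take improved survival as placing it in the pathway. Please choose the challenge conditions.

Background and microbiota differences are the customary objection, and co-housed littermates answer it. Our concern is with assigning a gene to a pathway from a shared phenotype. If two pathways are jointly required for an outcome, defects in either give that phenotype. Your protein might serve only TLR4 signalling, yet its loss could protect against a moderate challenge and get it filed under caspase-11.

Even after poly(I:C), death can require TLR4 unless the LPS dose is high. We will therefore prime with 10 mg/kg, wait seven hours, and pilot LPS around 25 mg/kg in PBS in wild-type, *Tlr4*−/− and *Casp11*−/− mice. We will adopt the lowest dose that reliably brings the *Tlr4*−/− group to humane endpoints, provided that the *Casp11*−/− group does better. Budget for just 20–30% survival even in that group. Your line will then run beside both knockouts for more than 48 hours, so that lasting protection can be distinguished from the delay caused by losing TLR4.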